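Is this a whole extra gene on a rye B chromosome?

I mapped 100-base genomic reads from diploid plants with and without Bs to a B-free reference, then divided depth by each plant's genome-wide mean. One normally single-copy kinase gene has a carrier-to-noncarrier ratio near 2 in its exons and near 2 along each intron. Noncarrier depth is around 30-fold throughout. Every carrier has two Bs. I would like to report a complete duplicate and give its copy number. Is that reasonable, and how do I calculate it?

Yes, report a complete duplicate, with about two extra copies per carrier.

Coverage becomes misleading about structure when the excess is confined to exons. That pattern can come from an intronless retrocopy, but also from a complete copy whose introns have diverged until short reads no longer align. Separating those cases takes structural evidence, such as long reads aligned in both genomic and splice-aware modes. Your introns, however, have the same raised ratio as your exons. The extra intronic reads exist and are mapping, and an intronless copy could not have supplied them. You can use the ordinary depth analysis.

1. Keep your normalization, and tabulate the carrier-to-noncarrier ratio R for each exon and intron so that readers can see the agreement.

2. Report noncarrier depth alongside it. A poorly covered denominator inflates R, but your even 30-fold coverage gives no reason for concern.

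3. Convert the exon ratio to extra copies using 2R − 2, which applies to a single-copy diploid locus. With R near 2, that gives two extra copies, or four in total. Your plants have two Bs, so this is consistent with one copy on each.

4. Calculate R in windows moving outward from the gene until it returns to about 1. Give that interval as the approximate reference span detected as duplicated.

5. Plot each carrier separately to confirm that the pattern recurs, and look over the alignments to see that a complete copy accounts for them.

You could then write, "Coverage is elevated across exons and introns, indicating a complete duplicate present at approximately one copy per B chromosome."

This is the profile expected of a fairly young duplicate whose introns still resemble the original, although it neither dates the copy precisely nor shows that it functions. You do not need further sequencing for the claim you want to make.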